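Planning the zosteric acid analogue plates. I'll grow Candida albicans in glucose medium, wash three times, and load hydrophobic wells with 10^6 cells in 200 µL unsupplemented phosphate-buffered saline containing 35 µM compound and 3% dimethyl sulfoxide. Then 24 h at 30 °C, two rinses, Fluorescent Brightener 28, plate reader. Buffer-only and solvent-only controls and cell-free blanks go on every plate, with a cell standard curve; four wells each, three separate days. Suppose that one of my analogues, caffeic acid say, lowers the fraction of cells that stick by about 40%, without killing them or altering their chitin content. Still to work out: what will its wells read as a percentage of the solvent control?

What the reader sees is brightener bound to cell wall polysaccharide, chiefly chitin, in whatever survives two rinses. With chitin per cell unchanged, the blank-corrected signal should follow the number of attached cells, unless something adds cells or alters the light.

Could the yeast eat the compound and multiply, hiding the loss? Each well holds 7 nmol, or about 1.3 µg of caffeic acid. A million yeast cells weigh roughly 15 to 20 µg dry. Even complete consumption at a generous 50% yield would add only about 0.6 µg, or 3 to 4%, and there is no added nitrogen. Erasing a 40% reduction would take about 67% more cells. After three washes there is negligible glucose left, and any last division on internal reserves should also happen in the solvent control, which contains the same DMSO. Feeding could shift my result by a couple of points at most.

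Could caffeic acid supply or hide the signal? It absorbs ultraviolet light, fluoresces weakly in the blue, and can oxidise to brown products over a day. But it starts at only 35 µM and is rinsed away before staining. The residue would have to absorb a substantial share of the light, or rival a layer of brightly stained walls, and neither is plausible. Cell-free blanks containing compound would reveal any deposit on the plastic, and blanks also remove the signal from dye stuck to the well. If the compound had no effect on attachment, I would therefore expect close to 100% of the solvent control.

With 40% fewer cells sticking, I expect the wells to read about 60% of the solvent control after blank subtraction, within the linear range of my standard curve. Raw readings will give a somewhat higher percentage because of background, and if the curve bends I'll convert to cell numbers before taking the ratio.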